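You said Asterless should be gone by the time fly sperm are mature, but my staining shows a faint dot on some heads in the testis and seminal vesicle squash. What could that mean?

The positive heads may well be spermatids that haven't finished maturing. Asterless declines during spermiogenesis and is normally undetectable in mature sperm, but a combined squash mixes stages, and late spermatids already have needle-shaped nuclei.

The other strong possibility is nonspecific binding at the neck by either antibody, especially the secondary. Many goat and donkey IgG secondaries label this spot in mature fly sperm while leaving spermatocytes and early spermatids clean. A trace of real Asl is also possible, since "gone" really means below detection, and that depends on the antibody and imaging. If your flies carry an Asl transgene, extra expression could prolong the signal.

The quickest test is to keep males away from females for three to five days, then put their seminal vesicles and testes on separate slides. Puncture the vesicles to release the sperm, include a no-primary control on vesicle sperm, and image everything at identical settings, with spermatocyte centrioles as your positive control. Score about 100 heads each, checking that the dot sits at the nuclear base.

Dots confined to the testis sample point to immature cells, and nothing is wrong. If they appear without primary, switch to a VHH nanobody or chicken IgY secondary and repeat that control, since another goat or donkey IgG will probably bind too. If vesicle sperm show a primary-dependent dot that matched nonimmune IgG doesn't give, confirm it with an antibody against another part of Asl, or with tagged Asl at native levels, before calling it residual protein.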